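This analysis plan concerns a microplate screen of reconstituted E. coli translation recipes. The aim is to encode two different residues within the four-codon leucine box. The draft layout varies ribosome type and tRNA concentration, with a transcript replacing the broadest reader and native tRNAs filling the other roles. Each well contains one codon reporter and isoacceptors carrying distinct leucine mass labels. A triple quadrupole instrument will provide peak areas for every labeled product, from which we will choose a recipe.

We will add an all-transcript set with hyperaccurate S12 ribosomes as the primary candidate. Retained native tRNAs can invade weaker transcripts' codons even on these ribosomes, which block third-position G:A but permit C:A (anticodon base first).

After confirming equal charged inputs, we will calculate each reader's share as its isotope-corrected area divided by the sum across competitors. Recipes will be ranked by the intended reader's share at their worst codon, because total yield conceals invasion. Evidence on mixed sets is sparse, so each mixture and ratio will be scored separately.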